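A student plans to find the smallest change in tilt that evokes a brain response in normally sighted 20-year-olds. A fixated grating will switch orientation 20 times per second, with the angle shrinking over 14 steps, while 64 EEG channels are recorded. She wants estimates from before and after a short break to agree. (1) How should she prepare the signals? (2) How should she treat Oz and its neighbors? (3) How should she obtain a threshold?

(1) The response concentrates at Oz, and it stands out from noise better against nearby electrodes than against the whole-head average, probably because a local reference removes proportionally more noise than signal. She should repair bad channels, then subtract (O1 + O2 + Oz + POz + Iz)/5 from each channel. This raises z-scores and improves agreement within a session, although orientation thresholds remain somewhat unreliable.

(2) Oz belongs in that reference. It becomes 0.8 × (Oz − mean of the other four), and the 0.8 scales signal and noise alike, so z is unaffected. She must not average the five resulting waveforms, whose sum is zero.

(3) She should average each step's one-second epochs, then take the amplitude spectrum. With 13–18 and 22–27 Hz as noise, z = (20 Hz amplitude − noise mean)/noise standard deviation. Each person's best electrode is the one with the highest mean z across the seven largest angles. Going from large angles to small, she should take the last nonsignificant step that has at least three of its four predecessors above 2.33.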